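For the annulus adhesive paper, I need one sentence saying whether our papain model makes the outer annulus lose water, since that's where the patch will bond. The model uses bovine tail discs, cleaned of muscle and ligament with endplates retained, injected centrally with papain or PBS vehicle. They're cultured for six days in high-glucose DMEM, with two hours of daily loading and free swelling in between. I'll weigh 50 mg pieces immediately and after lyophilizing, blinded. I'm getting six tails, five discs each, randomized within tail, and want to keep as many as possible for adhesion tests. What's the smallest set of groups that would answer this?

The tempting minimum is papain against PBS, which matches the needle injury, injected volume and culture history. That pair tells you what the enzyme does. Your sentence, however, says whether the model loses water, and a reader will take that to mean relative to the tissue you started with.

Those comparisons agree only if the PBS discs hold their original hydration, which is doubtful. They have been stripped of surrounding tissue and spend twenty-two hours a day unloaded in DMEM, with the outer annulus directly exposed. Retained endplates restrain swelling but do not seal that surface, and two hours of loading is unlikely to reverse the uptake. Papain discs could therefore be drier than vehicle discs while still being wetter than fresh ones, and you would report dehydration at a bonding surface that had actually gained water.

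Could you drop the vehicle and compare papain with fresh tissue alone? That gives the net change, but centrally injected enzyme may barely reach the outer lamellae, so your sentence could credit papain with something culture did by itself. Digestion can also remove dry matter and shift the water fraction, although that should be modest in collagen-rich outer annulus and needs no extra group. Nor do you need uninjected cultured discs, because you are making no claim about the puncture. Variation between animals is already handled by randomizing within tail.

I would use three groups: fresh day-zero, PBS day-six and papain day-six, with one disc from each tail in each. That takes eighteen discs and leaves twelve untouched for adhesion. Cut every piece from the same depth at the intended bonding site, since hydration rises toward the nucleus. I think swelling in culture is likely enough to justify the six fresh discs, though its size is uncertain and results on whether it occurs differ between labs. Report water as a percentage of wet weight against both references, and write that papain causes water loss only if that group falls below both.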